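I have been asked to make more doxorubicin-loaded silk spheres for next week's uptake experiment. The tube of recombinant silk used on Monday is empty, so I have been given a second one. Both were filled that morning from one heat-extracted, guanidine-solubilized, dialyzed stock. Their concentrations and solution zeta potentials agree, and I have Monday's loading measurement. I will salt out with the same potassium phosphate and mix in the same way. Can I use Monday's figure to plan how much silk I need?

I would distrust the solution readings if the purification had changed. Acid-extracted silk that skips guanidine can look less negative in solution, yet assemble into more negative spheres that hold more doxorubicin. But my tubes came from one stock, so their processing history is identical and there are no routes to compare.

I will plan with Monday's figure, dividing the drug mass needed by the loading per milligram and allowing for our usual sphere yield. Then I will make the spheres as before and record their loading with the routine supernatant assay.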